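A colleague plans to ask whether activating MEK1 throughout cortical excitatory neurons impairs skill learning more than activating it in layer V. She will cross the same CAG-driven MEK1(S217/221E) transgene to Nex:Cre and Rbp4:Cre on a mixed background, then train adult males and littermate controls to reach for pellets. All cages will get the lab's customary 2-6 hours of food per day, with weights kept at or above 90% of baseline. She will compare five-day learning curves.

The feeding plan is reasonable for the Nex:Cre mutants alone, which can be tested that way, although their reaching does not improve. It is a poor choice for the Rbp4:Cre mutants. There is anecdotal evidence that they can sicken and die under mild restriction, and the 90% rule can't be assumed to prevent it. Rbp4:Cre recombines in liver, and these mice have enlarged livers, though the role of the liver in the deaths has not been tested.

She should revise the plan as follows.

1. Observe freely fed mutants and littermates at testing age, logging weight, condition and survival, to reveal any illness that arises without restriction.
2. Define humane endpoints before removing any food.
3. Start healthy mice on a 2-hour fast followed by a single 5-minute reaching session each day, with food available the rest of the time. Allow up to 4 hours if reaches are too few. Rbp4:Cre mutants and their controls both learn over five days on such a schedule.
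4. Put the Nex:Cre mutants and both control groups on that same schedule. Otherwise, a difference in hunger could pass for a difference between drivers.
5. Confirm daily that weight is stable, condition is good and every group makes enough attempts to score.

Is the shorter fast certain to keep the Rbp4:Cre mutants alive? No. It supports learning and costs little, but it has not been proven to prevent deaths, which could stem from disease that advances regardless of feeding.

She should therefore run all four groups on the brief fast and retain it if they stay healthy and reach readily. If the Rbp4:Cre mutants sicken, whether fasted or freely fed, she should stop fasting them and try brain-restricted targeting for the layer V arm.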